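Dear student,

A completeness filter is meant to make unevenly sequenced genomes comparable, by retaining only the positions read in nearly all of them. Unfortunately, the positions that vary are the hardest to read. The filter strips out much of the diversity that the geneticist set out to estimate.

I mention it because a step adopted for thoroughness can selectively remove the very thing one wants.

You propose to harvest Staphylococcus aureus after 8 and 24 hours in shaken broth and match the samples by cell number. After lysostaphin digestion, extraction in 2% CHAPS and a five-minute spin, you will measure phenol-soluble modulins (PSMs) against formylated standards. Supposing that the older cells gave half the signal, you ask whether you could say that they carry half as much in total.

Your spin is also a filter, and what passes a filter speaks for the whole only if the rejected part holds little of interest. The pellet is your list of excluded positions. PSMs, being amphipathic, may join it by sticking to proteins or lipids from the broken cells, though that mechanism hasn't been tested. Both values would then be low, and if age alters the loss, their ratio would be wrong too. You could say only that you had recovered half as much.

The particular fact to know is that lysis before CHAPS recovers less PSM than washing intact cells. The evidence is narrow, so don't assume a correction factor, but do give up calling the lysate a total. At each time, vortex unbroken cells from about 5 ml in 300 µl of 6 M guanidine hydrochloride for 10 minutes, then spin at about 20,000g for 5 minutes. Analyze the medium separately, and frame your conclusion around extractable surface peptide.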